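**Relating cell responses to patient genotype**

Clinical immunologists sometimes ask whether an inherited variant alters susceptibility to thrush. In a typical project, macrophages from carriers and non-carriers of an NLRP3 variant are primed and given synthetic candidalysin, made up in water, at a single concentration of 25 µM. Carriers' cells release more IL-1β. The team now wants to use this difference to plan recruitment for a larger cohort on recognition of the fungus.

A recruitment target is only useful if the pilot measured the intended response. Here it may not have. Water tends to leave candidalysin largely undissolved, so high doses appear necessary and the cells ingest microparticles, which can engage NLRP3 in their own right. Carriers might simply react more strongly to solid material, and extra donors would not reveal this.

The pilot should therefore be repeated with dry peptide taken up in neat DMSO at 1 mM. Begin with 1 µM and several lower doses, keeping solvent at a tolerated 1% in treated and control wells. Measure LDH too, and compare genotypes below the IL-1β peak. Confirm at 200× magnification that the dilutions are free of microparticles, then calculate cohort size from these new data.

Published findings are not uniform, and donor cells may differ from a cell line. Test both preparations, with and without MCC950, on the same donors. A genotype effect restricted to the suspension suggests particle sensing. Neither outcome rules out a role for NLRP3 when living fungus secretes the peptide.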